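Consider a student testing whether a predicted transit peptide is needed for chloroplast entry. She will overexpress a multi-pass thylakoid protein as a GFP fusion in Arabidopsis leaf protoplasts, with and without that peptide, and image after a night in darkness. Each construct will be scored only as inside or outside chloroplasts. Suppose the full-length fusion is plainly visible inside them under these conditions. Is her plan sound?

A hasty reading could mistake the fusion's position within the chloroplast for its final destination. Overexpressed SCY1-GFP, for example, remains stromal in dark protoplasts and reaches thylakoids in light. That stall comes after import, however, and this student asks only about entry. Her full-length fusion visibly enters in darkness, and it counts as inside whether it lies in the stroma or on thylakoids. The plan is sound. She should keep the dark incubation and conclude that the peptide is needed if the shortened fusion is expressed but stays outside.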